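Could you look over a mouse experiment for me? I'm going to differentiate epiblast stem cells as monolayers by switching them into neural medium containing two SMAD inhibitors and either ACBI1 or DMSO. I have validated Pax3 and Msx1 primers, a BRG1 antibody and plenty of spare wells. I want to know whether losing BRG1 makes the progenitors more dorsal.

Flat Pax3 and Msx1 could lead you to dismiss a real effect. In human stem cell neural induction, ACBI1 begun with the cue can miss a dorsal shift despite degrading BRG1 quickly. That timing isn't established in mouse cells, so compare vehicle, ACBI1 from 24 hours before the switch, and ACBI1 from the switch, dosing each until harvest. Save lysates at the switch and at harvest. If neither start raises the markers, blot for BRG1 loss before interpreting that. If both raise them equally, keep your schedule. If the earlier start works better, adopt it.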